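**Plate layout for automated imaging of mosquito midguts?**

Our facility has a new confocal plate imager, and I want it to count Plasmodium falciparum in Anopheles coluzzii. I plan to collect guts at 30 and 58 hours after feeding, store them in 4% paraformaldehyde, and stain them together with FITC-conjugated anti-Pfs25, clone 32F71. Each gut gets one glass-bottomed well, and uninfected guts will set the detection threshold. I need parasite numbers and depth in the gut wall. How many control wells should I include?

**Best answer**

The wells you most need are infected positive controls. Clone 32F71 apparently does not recognise paraformaldehyde-fixed ookinetes, so your imager could report zero for heavily infected guts. Uninfected wells cannot reveal this, because they are blank whether or not the antibody works. Fixation probably alters a conformation-dependent epitope, although that explanation is unproven. Do not assume that brief fixation is safe or that fixed oocysts will stain.

1. Split known infected material, such as bloodmeal ookinetes. Stain half unfixed and half after your intended fixation, with uninfected controls for both. Image at identical settings. If only the unfixed parasites appear, drop that fixation.

2. For early oocysts, dissect at 56–62 hours and stain intact, unfixed guts with FITC-32F71 in PBS. Omit detergent, since Pfs25 is on the surface. Titrate the antibody, starting with 30 minutes at room temperature, a time borrowed from homogenate staining. Wash, mount in a known orientation and image promptly. Look for round, green-rimmed bodies on the basal surface. If the imager is outside containment, use a microscope inside.

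3. For invading ookinetes, collect blood-filled guts at 28–32 hours and cut complete, oriented series of 2 µm sections, roughly 300–400 per gut. Stain with Giemsa and read at 400–1000×, following each parasite across sections so that it counts once. Score luminal parasites, intraepithelial parasites and oocysts separately. To automate this time point on flat sheets, you must first validate another antibody, acetone fixation or staining before fixation.

4. For bloodmeal counts, air-dry homogenate on coated slides, fix in ice-cold acetone for two minutes and stain. Binding survives, but position is lost.

5. Keep some of each cohort for conventional day 10 oocyst counts. Oocyst death can lower these, but plentiful oocysts after empty wells mean that detection failed.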